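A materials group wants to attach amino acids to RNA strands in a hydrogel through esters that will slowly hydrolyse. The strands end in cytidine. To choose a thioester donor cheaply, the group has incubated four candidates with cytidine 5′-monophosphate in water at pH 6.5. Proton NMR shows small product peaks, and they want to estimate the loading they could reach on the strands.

Repeat the measurement with plain cytidine before estimating any loading. The reason lies in how the product peaks arise.

Acylation appears to follow the diol's acidity. Well below its pKa, the ionised fraction is about 10^(pH − pKa), so a rise of just 0.3 units halves that fraction. A phosphate monoester can carry two negative charges, which probably raises the pKa and would explain its much weaker reaction. The strand's last residue carries a singly charged diester and reacts comparably to the nucleoside. The present peaks therefore understate the loading.

Mix 20 mM cytidine with 200 mM free-amine thioester in 0.5–1 M MES, pH 6.5, and record spectra for at least a day at room temperature. The exposed 5′-hydroxyl hardly competes. Each molecule contributes one H1′ proton, so those integrals give:

Yield = (2′-ester + 3′-ester + bis-ester)/all cytidine species.

The acidity argument is inferred, and laboratories have had mixed results. Check the best donor on a labelled duplex, using a cold denaturing gel near pH 5.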